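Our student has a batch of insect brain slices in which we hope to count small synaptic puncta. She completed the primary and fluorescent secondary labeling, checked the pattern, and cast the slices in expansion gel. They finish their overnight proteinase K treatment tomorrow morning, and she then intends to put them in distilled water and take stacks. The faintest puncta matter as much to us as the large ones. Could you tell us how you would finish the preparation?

Have her hold off on the water and run the immunolabeling a second time. Faint puncta may vanish once processing has removed dye and swelling has thinned out the rest. Digestion does not necessarily destroy everything antibodies recognize, so relabeling can help substantially.

She should wash away the enzyme in PBS, repeat the primary under its original conditions, wash, repeat the secondary, and wash again before expanding. Set aside four or more additional days. Success may depend on the epitope, so compare against gels with no repeat and with no primary at all.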